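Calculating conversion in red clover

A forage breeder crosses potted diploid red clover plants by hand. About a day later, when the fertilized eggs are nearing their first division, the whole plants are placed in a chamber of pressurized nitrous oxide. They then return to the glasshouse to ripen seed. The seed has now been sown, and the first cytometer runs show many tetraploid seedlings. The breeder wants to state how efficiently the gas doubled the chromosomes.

Begin by considering how the agent was delivered. Where excised tissue is shaken for several days in liquid medium containing solvent, some polyploids may appear without any antimitotic. A yield of a few percent from that procedure has to be compared with the ploidy of solvent-only controls. Here a gas reached embryos developing on intact plants, so that source of doubling is absent. The usual direct count is appropriate.

1. Record the number of seeds sown and seedlings established for each cross and chamber run. Keep the runs separate so that a poorly timed exposure can be recognized.

2. Take a young leaf from every seedling, or from a random sample. Do not favor plants with thick or broad leaves, because that would inflate the estimate.

3. Chop each leaf in nuclei isolation buffer, filter, stain, and run it with a known diploid reference. A tetraploid has its main peak at twice the diploid position. A small peak at that position is normal in diploids, since some cells have replicated their DNA.

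4. Count diploids, tetraploids, mixoploids and any other classes separately, entering each plant once. Resample plants with ambiguous histograms.

5. Divide the number of tetraploids by the number of seedlings tested, and attach a 95% binomial confidence interval. This is the conversion rate among established plants.

6. Multiply that rate by the fraction of sown seeds that became established. This gives the yield per seed, which is the figure needed to plan future sowings.

7. Retest selected tetraploids before crossing them, to confirm that their ploidy is stable.

The breeder can report these values as the efficiency of the nitrous oxide treatment, together with the pressure, duration and interval after pollination. No solvent background needs to be measured or subtracted.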